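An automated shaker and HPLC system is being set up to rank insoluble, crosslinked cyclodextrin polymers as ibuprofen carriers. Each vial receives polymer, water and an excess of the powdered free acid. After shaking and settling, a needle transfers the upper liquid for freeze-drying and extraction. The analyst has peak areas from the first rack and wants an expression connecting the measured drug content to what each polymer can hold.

Calling these values capacities could understate achievable loading roughly tenfold. Below saturation, a simple model gives uptake ≈ affinity × dissolved concentration. Ethanol lowers affinity but can raise concentration hundreds of times or more, so uptake can increase. The needle also leaves settled, loaded polymer behind.

For polymers that tolerate absolute ethanol, therefore, shake 5 mg/mL with 10 mg/mL fully dissolved ibuprofen in that solvent for 48 hours. Filter, dry and extract the solid, then calculate 100 × drug mass / carrier mass. This mechanism remains unproven, so include identically recovered vials using water and 50% ethanol.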